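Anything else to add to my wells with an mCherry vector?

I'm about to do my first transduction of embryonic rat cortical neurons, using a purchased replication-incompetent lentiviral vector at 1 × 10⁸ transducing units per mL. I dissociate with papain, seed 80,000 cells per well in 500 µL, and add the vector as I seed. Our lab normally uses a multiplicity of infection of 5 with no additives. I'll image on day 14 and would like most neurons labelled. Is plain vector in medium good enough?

Yes, go ahead with plain vector.

Access becomes a concern when vector is added to neurons that have already spent days maturing in culture. They build a hyaluronan-rich matrix that appears to hinder the particles, and in that case it helps to include fresh hyaluronidase at 10–30 U/mL for at least two days. You are adding vector as you seed. Your cells have just been dissociated and have not yet built that matrix, so there is no reason to digest it. Imaging on day 14 makes no difference, because the vector will have entered long before then.

The usual procedure applies:

1. Calculate the vector volume as cell number × multiplicity ÷ titre. Yours is 80,000 × 5 ÷ 10⁸ mL, or 4 µL per well.
2. Thaw an aliquot on ice and handle it under your local biosafety rules. Avoid refreezing, which lowers the titre.
3. Seed the cells into coated wells in warm complete medium, add the vector, and rock gently. Leave out Polybrene, which is toxic to neurons.
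4. Keep a few wells without vector so that you can judge background fluorescence and baseline health.
5. Return the plate to the incubator and follow your normal schedule of partial medium changes.
6. Look for expression after about a week. On day 14, stain for NeuN and calculate the share of NeuN-positive cells that are red, so that glia do not distort the count.
7. Check survival in live sister wells, using Hoechst and a dead-cell dye that you can distinguish from mCherry. Propidium iodide overlaps with it.

If this vector lot is new to your lab, include wells at multiplicities of 2 and 10 too, since titres measured on a cell line do not translate exactly to neurons. Then keep the lowest dose that gives the coverage you need.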